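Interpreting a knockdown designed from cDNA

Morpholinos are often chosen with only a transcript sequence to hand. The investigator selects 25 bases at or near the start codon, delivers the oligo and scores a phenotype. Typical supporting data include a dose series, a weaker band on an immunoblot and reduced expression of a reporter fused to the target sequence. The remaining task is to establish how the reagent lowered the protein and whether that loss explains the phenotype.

An intended translation blocker can also block splicing, and neither an immunoblot nor an intronless reporter excludes this. A target spanning an exon–exon junction is divided in the pre-mRNA, yet about 12 consecutive matching bases can suffice for intron retention. A target wholly within an internal exon can cause skipping of that exon, even at the start codon or in the 5′ UTR. Proceed as follows.

1. Align the target with the genome, using genomic PCR if necessary. Count consecutive matches on each side of any junction. Treat both of the placements above as possible splice blockers.

2. Perform RT-PCR at the dose used for phenotyping. This is the decisive test. Place primers in the exons flanking the junction or, for an internal exon, in the exons on either side. Look for both a retained product (normal length plus intron) and a skipped product (normal length minus exon). Partial inhibition gives normal and abnormal bands together. Add an intronic primer for long introns.

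3. Authenticate any larger band, since genomic DNA and ordinary pre-mRNA give the same size. It must persist after DNase treatment, disappear when reverse transcriptase is omitted, and be enriched over control-injected siblings. Sequence abnormal products and inspect them for premature stop codons.

4. Quantify correctly spliced RNA against a reference transcript. Nonsense-mediated decay may remove retained transcripts, so a weak upper band can accompany a strong knockdown.

5. Reproduce the phenotype with a non-overlapping morpholino and examine splicing of close paralogues. Unrelated genes can also be mis-spliced.

Some morpholinos leave splicing unchanged. The evidence for retention at junction targets is narrow and does not establish its frequency, its completeness, which half acts or a minimum match. Nor does it imply that short matches far from splice sites are active. Intronless genes and already spliced maternal mRNA cannot be affected in this way.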